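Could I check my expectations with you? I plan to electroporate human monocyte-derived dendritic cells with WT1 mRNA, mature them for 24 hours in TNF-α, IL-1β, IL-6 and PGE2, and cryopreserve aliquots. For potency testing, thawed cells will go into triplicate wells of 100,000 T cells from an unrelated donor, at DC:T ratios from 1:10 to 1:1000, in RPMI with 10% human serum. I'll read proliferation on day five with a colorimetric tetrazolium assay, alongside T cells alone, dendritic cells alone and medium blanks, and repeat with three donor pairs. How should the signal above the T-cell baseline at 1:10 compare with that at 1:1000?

This is an allogeneic mixed leukocyte reaction, so the T cells respond to foreign HLA, and the readout reflects general stimulatory capacity, independent of WT1. Roughly a few percent of the T cells can respond, and how many get activated depends on access to dendritic cells. At 1:10 you have 10,000 dendritic cells per well, and at 1:1000 only 100. Tetrazolium reduction then follows the number and metabolic activity of the resulting cells.

Could freezing cells that have already been electroporated weaken them enough to flatten that difference? Nearly all of them would have to die or stop working. Yours have 24 hours to recover from the pulse, and mature dendritic cells normally retain their HLA, costimulatory molecules and function after thawing. Even an uncorrected loss of, say, a third would leave about 6,700 against 67. Every dilution comes from the same thawed suspension, so the hundredfold difference remains, with plenty of stimulators at the top.

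I'd therefore expect a clearly larger signal above baseline at 1:10, falling with dilution to a small increment at 1:1000, possibly indistinguishable from T cells alone because resting T cells also reduce the dye. After blank correction, subtract the T-cell-only value and the corresponding dendritic-cell contribution. The height of the curve will vary with HLA mismatch, but all three donor pairs should show the same order.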